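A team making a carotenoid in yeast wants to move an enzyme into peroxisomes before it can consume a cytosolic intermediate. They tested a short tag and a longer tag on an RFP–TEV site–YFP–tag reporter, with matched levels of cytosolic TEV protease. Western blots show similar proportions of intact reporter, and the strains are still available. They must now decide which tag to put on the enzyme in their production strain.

Image where RFP ends up before choosing.

1. Why not accept the tie? Protease probably enters peroxisomes on its substrate and keeps cutting, so blots can hide tenfold differences. Location still records whether import came first.

2. How are the images scored? Divide background-subtracted peroxisomal RFP brightness by cytosolic brightness to get B. The imported fraction is f = Bv/(Bv + 1 − v), with peroxisomal volume share v ≈ 0.0085.

3. Which tag should the enzyme carry? Choose the one with higher f, since faster import shortens the enzyme's stay in the cytosol.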